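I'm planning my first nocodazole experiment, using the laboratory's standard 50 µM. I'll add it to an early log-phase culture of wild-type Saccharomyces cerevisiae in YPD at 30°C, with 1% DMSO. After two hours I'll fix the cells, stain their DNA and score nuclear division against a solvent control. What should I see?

A stock recipe can mislead when it is applied to a less sensitive target, which then seems not to respond. In the filamentous fungus Podospora anserina, bundles can persist at 175 µM, and clearing them on mounting can take about 350 µM. That unexplained requirement varies between reports, so such work calls for a concentrated stock and a titration against a tubulin reporter.

Your cells, however, are budding yeast, the organism for which 50 µM is established, under ordinary arrest conditions. Expect mostly large-budded cells with one undivided DNA mass, while the control shows all stages of the cycle. Use your standard dose and score at two hours as planned.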